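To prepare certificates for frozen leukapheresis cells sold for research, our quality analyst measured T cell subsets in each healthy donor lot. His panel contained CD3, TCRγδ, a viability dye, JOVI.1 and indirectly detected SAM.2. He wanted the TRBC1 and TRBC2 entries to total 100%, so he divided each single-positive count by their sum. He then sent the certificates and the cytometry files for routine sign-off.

Hold the certificates until he has inspected the double-negative quadrant. SAM.2 can leave a sizable minority of TRBC2+ cells there, whereas a better-separating stain would count them. His formula discards those cells, understating TRBC2 while guaranteeing a tidy total. Not every laboratory sees this weakness, so his own plots must decide.

Among live, single CD3+TCRγδ− events, he should find two well-separated clouds and only a few percent unstained for both chains. He should also verify that the secondary is specific and that JOVI.1 stays bright in the mixture. If the TRBC2 stain fails, he should validate a replacement, such as JX1.1 or KFNM, alongside JOVI.1. The certified value is 100 × TRBC2+ cells / all αβ T cells.

Meanwhile, healthy, unstimulated lots with two clean TRBC1 peaks can carry an inferred value, which is the percentage of αβ cells below the valley. That allowance must not extend to patient collections. There, malignant cells may lack both chains, and a lone TRBC1 stain can suggest dim subsets even when no malignancy exists.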